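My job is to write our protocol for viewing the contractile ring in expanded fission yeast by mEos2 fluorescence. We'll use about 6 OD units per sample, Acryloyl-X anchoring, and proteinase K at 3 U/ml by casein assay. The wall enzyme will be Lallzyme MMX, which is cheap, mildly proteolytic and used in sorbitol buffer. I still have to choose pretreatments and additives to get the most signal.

Before I treat any activity as a nuisance, I should ask whether I want that same activity later. Here I do, and I'm supplying barely enough of it. A dose pared down in the presence of an impurity can owe some of its success to that impurity, and nothing in the written recipe would show the debt.

The pared-down dose is my proteinase K, and the impurity is the protease in Lallzyme. It seems to loosen the fixed cell enough for a gentle second digestion to finish the job. The evidence is thin and qualitative, but with PMSF in the wall step I should expect cells that swell unevenly or not at all. I could easily mistake a buckled ring for real architecture.

The protocol will therefore say explicitly that Lallzyme's protease must be left working. Fixed, washed cells go into 1 ml of pH 5.8 citrate/phosphate with 1.2 M sorbitol and 100 mg/ml Lallzyme, for two hours at 30°C. To look after mEos2, I'll allow no Triton before or during that incubation, and polymerize with 0.05% freshly made glutathione against radical damage. Anyone who alters the wall step must titrate proteinase K again, taking the lowest dose that gives uniform fivefold expansion.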